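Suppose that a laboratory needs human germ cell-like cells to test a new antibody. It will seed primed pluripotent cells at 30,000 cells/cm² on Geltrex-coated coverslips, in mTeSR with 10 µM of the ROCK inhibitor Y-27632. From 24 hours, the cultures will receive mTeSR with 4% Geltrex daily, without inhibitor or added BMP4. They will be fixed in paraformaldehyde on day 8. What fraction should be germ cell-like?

Before estimating a yield, notice that one medium change does two jobs. It ends the recovery from plating, and it delivers the cue for differentiation. The cue's arrival has therefore been set by housekeeping. Yet unspecialised cells keep changing while they wait, and the same cue can produce different tissues on different days.

Here the cue is the Geltrex overlay, and the wait is a full day. General principles cannot tell us what that does, but in this system the outcome is known, although the reason is not. An overlay at 24 hours gives mostly columnar epiblast-like cysts or squamous amniotic tissue, without germ cell-like cells. The expected fraction is essentially zero, and a good antibody could be discarded because it had nothing to stain.

To obtain germ cell-like cells alongside amnion-like cells, the laboratory should overlay about 2 hours after seeding. It should gently replace the medium with mTeSR containing 4% Geltrex, mixed cold, and 10 µM Y-27632, which the newly plated cells still need. The inhibitor is withdrawn at 24 hours by changing to fresh overlay, and the overlay is then renewed daily. A companion coverslip stained for TFAP2C, SOX17 and NANOG will establish whether the target cells are present. With the 2-hour overlay, expect roughly a fifth of all cells to carry both TFAP2C and SOX17 on day 8.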